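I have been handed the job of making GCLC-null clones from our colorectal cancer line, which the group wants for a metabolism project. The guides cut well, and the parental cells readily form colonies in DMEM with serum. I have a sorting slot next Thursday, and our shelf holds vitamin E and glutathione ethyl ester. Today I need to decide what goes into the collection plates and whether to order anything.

Neither bottle is a safe bet. Pancreatic GCLC knockouts die mainly by apoptosis, which vitamin E misses, and I cannot assume the ester replenishes glutathione. I will use **freshly dissolved 3 mM reduced glutathione with 100 µM β-mercaptoethanol** from sorting onward. I need both, because glutathione alone sustains a few days of growth but scarcely any colonies.

Reports from other labs are mixed, and my line is colorectal. I will therefore check colonies at days 10 and 17, and test whether caspase inhibition or vitamin E rescues cells after supplement withdrawal.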